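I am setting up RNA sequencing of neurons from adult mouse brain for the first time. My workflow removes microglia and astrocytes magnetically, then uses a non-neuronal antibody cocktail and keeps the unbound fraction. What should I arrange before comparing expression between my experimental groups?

Arrange a pilot, because results vary by laboratory. The cocktail can reach 90% purity or more, yet escaping endothelial cells or oligodendrocytes can create false expression differences.

Compare Cldn5 and Olig2 with Map2 by RT-qPCR. For residual endothelium, supplement the anti-biotin beads with 10 µL of CD31 MicroBeads. For residual oligodendrocytes, try anti-O4 depletion before the cocktail. Neither fix is guaranteed, so repeat the markers.

Recovery runs from roughly 24,000 cells to 450,000 or beyond. Measure yours, and use low-input libraries throughout if RNA falls below about 100 ng.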